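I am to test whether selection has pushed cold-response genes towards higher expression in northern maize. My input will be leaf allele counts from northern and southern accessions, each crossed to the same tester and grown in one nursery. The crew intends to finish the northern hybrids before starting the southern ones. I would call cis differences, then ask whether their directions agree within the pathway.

North gets picked first, so ancestry will coincide with harvest order. In maize field leaves, hundreds of genes, a small minority, change allelic ratio with order within about 90 minutes. My selection test could inherit those shifts, and adjustment cannot reliably separate groups that never overlap. I'll request adjacent north-south pairs in randomised blocks, picked in field order, and use population effects adjusted for block, team and order. If the schedule stands, I'll report the contrast as confounded and make no selection claim.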